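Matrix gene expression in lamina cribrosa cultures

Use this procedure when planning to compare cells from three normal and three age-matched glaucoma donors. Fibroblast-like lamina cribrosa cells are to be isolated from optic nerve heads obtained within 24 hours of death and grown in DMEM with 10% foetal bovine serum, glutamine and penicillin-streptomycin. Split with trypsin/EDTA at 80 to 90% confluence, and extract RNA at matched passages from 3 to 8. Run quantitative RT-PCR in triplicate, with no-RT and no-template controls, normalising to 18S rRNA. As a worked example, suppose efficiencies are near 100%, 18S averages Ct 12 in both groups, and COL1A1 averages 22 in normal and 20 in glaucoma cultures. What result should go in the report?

At near 100% efficiency, product doubles each cycle, so reaching threshold one cycle earlier means twice as much starting template. Subtracting the 18S Ct corrects for RNA input. Here ΔCt is 22 − 12 = 10 in normal cultures and 20 − 12 = 8 in glaucoma cultures, giving a ΔΔCt of −2 and a relative expression of 4.

The RNA represents every cell in the flask, and the source tissue also contains astrocytes and microglia. However, microglia persist poorly through repeated passage, and both groups are fibroblast-like cultures grown identically to matched passages. For cells expressing little collagen to create a fourfold gap by dilution, they would have to supply roughly three quarters of the RNA in normal cultures and almost none in glaucoma cultures. Residual glia are not a plausible explanation on that scale.

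Report that COL1A1 mRNA, normalised to 18S, is about fourfold higher in glaucoma than in normal lamina cribrosa cultures. Average the technical triplicates, and calculate the spread and any statistics from donor ΔCt values, with n = 3 per group.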